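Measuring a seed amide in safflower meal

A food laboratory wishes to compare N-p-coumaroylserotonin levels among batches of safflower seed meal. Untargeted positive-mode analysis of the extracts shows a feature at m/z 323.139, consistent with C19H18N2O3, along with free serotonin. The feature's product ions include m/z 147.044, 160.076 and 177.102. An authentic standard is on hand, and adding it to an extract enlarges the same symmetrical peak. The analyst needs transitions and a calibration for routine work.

Most analysts would begin by optimizing on the standard, and here that is the right choice.

That approach fails when the sample contains an isomer with an oxygen on the other side of the amide bond. Beer from Fusarium culmorum-infected barley malt can present this problem. Its feature of the same formula accompanies serotonin and broadly resembles coumaroylserotonin in MS/MS, yet gives cinnamoyl at 131.050 in place of 147.044, leaving the extra oxygen on the amine.

The safflower extract itself gives 147.044. Subtraction from 323.139 leaves 176.095, the mass of serotonin, and the added standard coelutes. Both halves therefore agree with the expected compound, and there is no reason to redesign the assay.

Infuse the standard, optimize 323.1 → 147.04, and add 323.1 → 160.08 or 177.10 as a qualifier. Prepare a calibration series spanning the sample range, assess recovery and matrix effects, and require retention times and ion ratios to match the standard. Report concentrations as N-p-coumaroylserotonin. Revisit the acyl ion if the assay is later extended to another material.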